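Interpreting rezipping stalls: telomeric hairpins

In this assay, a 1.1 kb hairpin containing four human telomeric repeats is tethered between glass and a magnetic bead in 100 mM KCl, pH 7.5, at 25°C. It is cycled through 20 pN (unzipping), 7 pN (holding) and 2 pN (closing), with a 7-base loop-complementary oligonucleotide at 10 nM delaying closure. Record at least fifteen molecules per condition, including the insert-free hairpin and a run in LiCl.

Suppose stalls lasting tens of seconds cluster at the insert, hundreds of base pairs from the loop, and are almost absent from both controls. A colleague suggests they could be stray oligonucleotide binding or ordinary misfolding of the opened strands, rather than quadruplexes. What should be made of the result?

A stall marks the position of whatever blocks the rezipping fork, so each alternative has to account for the location and for both controls. The oligonucleotide pairs with the loop, hundreds of base pairs from these stalls. A chance partial match elsewhere would be weaker than its seven-base pairing and should not hold back the fork for tens of seconds. It is also present in both controls.

Ordinary misfolding of the flanking DNA would appear in the insert-free hairpin. Misfolding or oligonucleotide binding specific to the insert would survive in LiCl, because Watson–Crick pairing is about as stable in lithium as in potassium. Quadruplexes, in contrast, depend on potassium coordinated between their G-quartets and are poorly stabilised by lithium. Neither alternative can therefore explain stalls that need both the repeats and potassium.

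The stalls should be scored as quadruplexes formed by the telomeric insert. Their frequency, relative to the time held open, estimates the folding rate, and their durations give the lifetime of the folded structure at the holding force.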